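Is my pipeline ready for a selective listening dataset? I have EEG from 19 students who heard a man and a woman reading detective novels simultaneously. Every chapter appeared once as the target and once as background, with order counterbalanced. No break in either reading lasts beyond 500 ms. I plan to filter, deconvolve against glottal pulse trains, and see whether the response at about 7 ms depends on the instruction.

Zero the EEG during every pause longer than 490 ms in either reading before you deconvolve. Do it after causal 30–2000 Hz filtering, epoching and clock-drift correction, even where the other reader keeps talking. Delete no samples, and give both readers the same masked data.

The cortex reacts strongly when a voice stops and restarts, and attention alters that reaction. Your current pipeline would spread it into a slow offset spanning zero lag, which could pass for a brainstem effect at 7 ms. Glottal pulses make this worse, so use summed auditory nerve model rates, although these still need the mask.

For each instruction, take `IFFT[Σ b·conj(X)·Y / mean(|X|²)]` across trials, with regressor spectrum X, masked EEG spectrum Y, and inverse-EEG-variance weights b adding to one. Move the waveform later by the model's latency.

Support for this is still limited, so plot masked and unmasked results far back into negative lags and confirm that the baselines converge. Note the proportion zeroed, since extensive masking can shrink peaks. Retain your repeated chapters, because swapping narrators alone would confound attention with text.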